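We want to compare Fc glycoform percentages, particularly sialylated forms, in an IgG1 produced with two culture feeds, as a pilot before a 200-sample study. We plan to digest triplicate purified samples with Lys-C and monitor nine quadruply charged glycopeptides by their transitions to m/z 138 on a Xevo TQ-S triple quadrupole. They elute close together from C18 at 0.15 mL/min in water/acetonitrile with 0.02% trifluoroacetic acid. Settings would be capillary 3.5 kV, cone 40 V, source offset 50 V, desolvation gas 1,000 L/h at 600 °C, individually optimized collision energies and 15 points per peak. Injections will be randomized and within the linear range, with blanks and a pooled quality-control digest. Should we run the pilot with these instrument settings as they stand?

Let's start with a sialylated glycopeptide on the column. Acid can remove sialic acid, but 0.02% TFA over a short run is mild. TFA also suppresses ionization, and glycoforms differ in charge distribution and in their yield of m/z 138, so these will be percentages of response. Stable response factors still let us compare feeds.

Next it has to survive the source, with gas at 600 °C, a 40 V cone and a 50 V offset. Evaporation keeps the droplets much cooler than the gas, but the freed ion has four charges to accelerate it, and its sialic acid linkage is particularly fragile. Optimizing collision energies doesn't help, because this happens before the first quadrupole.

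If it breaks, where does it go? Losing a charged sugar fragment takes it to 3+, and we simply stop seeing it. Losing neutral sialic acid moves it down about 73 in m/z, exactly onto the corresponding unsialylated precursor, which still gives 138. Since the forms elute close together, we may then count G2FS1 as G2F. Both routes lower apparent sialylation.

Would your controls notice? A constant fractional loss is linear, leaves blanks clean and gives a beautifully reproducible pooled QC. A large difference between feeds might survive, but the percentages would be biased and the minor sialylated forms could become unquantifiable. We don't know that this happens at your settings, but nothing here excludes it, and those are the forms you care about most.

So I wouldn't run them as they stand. Which controls should we turn down, then? The heat reaching the spray depends on how much gas flows as well as how hot it is, and capillary voltage changes how the droplets form. If the break happens out there, we could lower the cone, see nothing move and wrongly decide the ions were intact.

I can't locate the break by thinking about it; that takes trial on the instrument. What turned up when it was tested is that, on a TQ-S, hotter and faster desolvation gas drives this loss, capillary voltage contributes less, and cone and offset barely matter. That knowledge covers little beyond this Lys-C glycopeptide, and it doesn't tell us how big your bias would be.

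So let's leave cone and offset alone and move to about 3 kV, 400 L/h and 350 to 450 °C. Inject the pooled digest at high and low combinations of those three, with your original settings for comparison. Watch for G2F signal appearing exactly under the G2FS1 peak, stretching the gradient enough to move real G2F aside. We'll run the pilot with the combination that makes this false signal smallest relative to G2FS1 while keeping adequate sensitivity.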